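Carbon-13 labelling is meant to reveal whether non-growing yeast assimilate formate. When formate is their only fuel, label in free metabolites can rise and then fall, probably because starving cells recycle old, unlabelled carbon. A late harvest understates assimilation.

Similarly, a serotonin assay is meant to confirm a local chemical lesion in rat cortex. Yet levels can recover within about three months, probably through fibre regrowth, making successful surgery look unsuccessful. In both cases, living material erases the evidence while the experimenter waits.

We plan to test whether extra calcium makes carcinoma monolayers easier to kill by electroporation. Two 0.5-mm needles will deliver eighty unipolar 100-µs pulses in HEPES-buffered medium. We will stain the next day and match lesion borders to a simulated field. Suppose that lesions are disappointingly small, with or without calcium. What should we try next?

A brief injury is being judged long afterwards, and any recovery in between subtracts from the apparent effect.

| System | Early effect | Probable eraser | False conclusion |
|---|---|---|---|
| Yeast | Labelling | Old carbon | Little assimilation |
| Rat | Depletion | Regrowth | Failed lesion |
| Monolayer | Dead zone | Detachment and repopulation | Resistant cells |

A shrunken border lies nearer the needle, where the field is stronger, so the threshold comes out too high and a benefit of calcium could be obscured.

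The table misses a separate problem. Lethal trains of pulses lasting about 100 µs or more can coat a thin cathode with bubbles, altering the field unpredictably. Results differ among laboratories, so check both possibilities before adding more calcium.

- Try a 1.2-mm cathode and a 0.5-mm anode, with centres 2.2 mm apart, and watch for gas during the strongest train.
- Simulate that geometry and measure the border at the anode.
- Stain with propidium at 2–4 hours. In both conditions, stain separate wells up to 24 hours to confirm when the lesion is largest after resealing.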